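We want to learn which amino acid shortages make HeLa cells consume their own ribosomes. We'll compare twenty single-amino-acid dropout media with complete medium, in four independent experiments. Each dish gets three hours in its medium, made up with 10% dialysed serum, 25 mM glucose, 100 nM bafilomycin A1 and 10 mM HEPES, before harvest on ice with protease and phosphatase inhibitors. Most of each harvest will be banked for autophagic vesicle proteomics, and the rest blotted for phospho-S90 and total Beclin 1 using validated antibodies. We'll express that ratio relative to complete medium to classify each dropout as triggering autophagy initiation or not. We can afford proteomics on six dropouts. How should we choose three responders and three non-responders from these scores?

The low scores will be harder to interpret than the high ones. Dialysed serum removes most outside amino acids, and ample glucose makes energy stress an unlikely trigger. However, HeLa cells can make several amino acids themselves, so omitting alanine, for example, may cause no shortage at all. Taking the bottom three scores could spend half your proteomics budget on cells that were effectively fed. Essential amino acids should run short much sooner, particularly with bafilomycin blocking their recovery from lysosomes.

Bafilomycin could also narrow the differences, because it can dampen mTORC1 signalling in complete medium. Would having it in every dish make that effect cancel? It would only if the drug multiplied every score by the same factor. If it instead switches on part of the response we are measuring, complete medium starts high and a real responder may have little room to rise. I cannot tell from principles how far S90 will move, but the planned design has no untreated dish that could reveal it. The drug is needed to preserve cargo for proteomics, whereas the phosphorylation blot does not need it at all.

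In each experiment, add small drug-free dishes for all twenty dropouts and complete medium, and score phospho-S90 over total Beclin 1 against that drug-free reference. Keep bafilomycin in the dishes you bank. Blot fed cells with and without it side by side to see whether it raises the baseline. From the drug-free scores, take the three most consistent increases and the three dropouts that stay most tightly around control, preferring essential amino acids for the latter.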